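A fragment of the scaffold protein AKAP9 is meant to dislodge that protein from the Golgi, testing its role in axon regrowth. Over days it also reduces neuronal survival, possibly by accumulating there. Dying neurons grow no axons, so they exaggerate the apparent block.

Hydroxyurea is meant to pause cell division in young liver flukes. After a long, high dose, dividing cells remain scarce days after washout, perhaps because they have died, and true stem-cell genes may fail a rebound test. Either tool, pushed far enough, takes away something the assay needs.

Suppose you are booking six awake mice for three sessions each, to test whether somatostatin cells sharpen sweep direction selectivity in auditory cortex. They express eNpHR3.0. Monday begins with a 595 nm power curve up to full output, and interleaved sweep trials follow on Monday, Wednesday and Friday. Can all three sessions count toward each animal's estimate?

Every session follows the largest exposure, whose effects may outlast it. Strong interneuron silencing can eliminate sound responses and leave cortex irreversibly bursty. Light-off trials would then be no more normal than washed flukes, and rest days cannot be assumed to help. Whereas dying neurons inflate an effect, this probably hides one, by disrupting the recurrent activity on which somatostatin cells act. Eighteen sessions could agree on a false null.

The risk has no measured threshold, and laboratories report differing results with bright light. Establish which sessions count as follows.

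1. Record spontaneous activity and reference sound responses before each animal's first illumination.
2. Replace the power curve with brief pulses in silence, starting dim. Keep the first intensity that clearly raises spontaneous firing.
3. Accept a rise of 25–100%. About 1–3 mW/mm² at the surface can suffice, but brightness does not measure suppression.
4. Compare light-off rates, burstiness and responses with the original record after calibration and at each session's end.
5. Pool sessions in which that state held. Treat a null after a lasting shift as unresolved, and repeat in unexposed mice.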